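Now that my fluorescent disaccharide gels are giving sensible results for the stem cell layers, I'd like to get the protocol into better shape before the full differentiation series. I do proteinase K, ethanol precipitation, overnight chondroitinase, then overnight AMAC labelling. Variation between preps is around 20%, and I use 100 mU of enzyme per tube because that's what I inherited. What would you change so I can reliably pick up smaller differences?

Add an internal standard first, since precipitation, labelling and loading probably cause more scatter than the enzyme.

1. Spike a fixed amount of a well-resolved disaccharide absent from your samples into each digest before drying, and quantify band ratios.
2. Normalise to DNA measured in the proteinase K digest, and heat-inactivate the protease thoroughly.
3. Standardise precipitation with four volumes of ethanol plus sodium acetate overnight. If recovery still varies, try 3 kDa filters.
4. Label with one fresh reagent mix, and run a pooled reference on every gel, imaging below saturation.

Keep the 100 mU unless cost matters, as it's probably a comfortable excess. Test the changes on six portions of one lysate, aiming for about 10% variation. If scatter persists, co-precipitated nucleic acids might be inhibiting the chondroitinase, so compare yields with and without Benzonase and magnesium between steps 2 and 3. Then put your effort into independent differentiations, spreading time points across preparation batches.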